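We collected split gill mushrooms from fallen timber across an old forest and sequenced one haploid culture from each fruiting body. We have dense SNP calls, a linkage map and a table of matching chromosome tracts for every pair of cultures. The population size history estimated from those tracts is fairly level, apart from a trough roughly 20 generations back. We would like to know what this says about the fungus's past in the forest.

Start with how a matching tract is made. An ancestral chromosome passes down two lines for g generations, accumulating breakpoints at a combined rate of 2g per 100 cM. Tract lengths are therefore roughly exponential, with mean 50/g cM, and the fraction longer than c cM is exp(-gc/50).

Now apply the obvious remedy for a suspicious trough, a 4 cM cutoff. The formula retains about 92% of tracts from one generation ago, 20% from generation 20 and 2% from generation 50. Older estimates lose most of their support, while sharing between siblings is almost untouched.

That matters because IBDNe estimates generations jointly, so a distortion need not appear at the age of its source. Tracts younger than 1.5 generations can help create a trough near generation 20 even with accurate calling. Deleting them in simulations greatly reduces it, which leads to the following procedure.

First, call tracts with hmmIBD, keeping those of about 2 cM and longer. Next, simulate a smooth history with the mushroom's recombination rate and your marker density and sample size, recording genealogies. Delete true tracts younger than 1.5 generations and any calls overlapping them in the same pair. Fit true and called tracts, each with and without deletion. Improvement in the true set isolates the effect of relatives, while disagreement between the sets reveals calling error.

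Wild tracts cannot be aged this way. Instead, divide each pair's summed tract length by the map length, and refit after dropping cultures at several thresholds, down through the quarter to half that siblings often share. Try this unvalidated substitute on the simulations too, since dropping too many inflates recent size.

Other groups have had mixed results, so benchmark the effect in this fungus before relying on it. Describe a broadly level history with a trough possibly caused in part by relatives. A real bottleneck remains possible, but needs independent evidence.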